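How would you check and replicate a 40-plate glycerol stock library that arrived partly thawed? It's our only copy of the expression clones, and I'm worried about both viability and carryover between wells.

I'd put the plates at −80 °C now, then make two fresh copies from a single controlled thaw. Assuming these are E. coli, most clones should survive, so carryover is the bigger risk.

Keep the plates level and sealed, photograph them, and note lifted seals, droplets and uneven volumes. Tell the supplier today, in case they can replace any. Try the following on two plates first, then work in batches of four to six.

- Thaw each plate just before use and spin at about 1,000 × g for a minute before unsealing. Hold it firmly and peel slowly, without shaking.
- Transfer 2 to 5 µL with fresh filter tips into 150 µL of LB with antibiotic and 0.5% glucose, which limits leaky expression from lac-based systems. A sterile disposable pin replicator also works and is faster.
- Spot onto selective agar in the same session, then reseal the original with fresh foil and refreeze it promptly.
- Grow overnight at 30 °C under breathable seals and read OD600. Add glycerol to 15%, split into master and working copies, and store them in separate freezers.

The agar spots and ODs give you a viability map. Give blank or weak wells another day, then rescue them by plating 20 to 50 µL of the original after an hour in SOC. If nothing grows, you can often recover the plasmid by transforming a miniprep of the remaining stock, or amplify the insert by PCR.

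For carryover, look for growth in wells that should be empty, and include an uninoculated plate to check your own handling. Run vector-primer PCR and Sanger sequencing on about four wells per plate, plus suspect wells and their neighbors. Double bands or mixed traces indicate a mixture, which you can resolve by streaking and verifying single colonies. If mixing is widespread, barcoded sequencing of every well is more efficient.

Sampling will miss minor contamination, so colony-purify and sequence any eventual hit.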